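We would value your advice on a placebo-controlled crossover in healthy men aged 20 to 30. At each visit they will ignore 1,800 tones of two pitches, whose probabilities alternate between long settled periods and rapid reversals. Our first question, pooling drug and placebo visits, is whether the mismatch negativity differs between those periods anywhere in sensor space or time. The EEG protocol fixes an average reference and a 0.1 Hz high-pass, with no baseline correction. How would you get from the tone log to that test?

Put the following in your statistical plan before unblinding.

Go through the log and note the length of the identical run leading up to every tone. Wherever it is at least two, mark a switch of pitch as a deviant and a repeat as a possible standard. Tally the deviants by run length, and draw exactly that many standards from the repeats at the corresponding length. Then form the difference waves for settled and reversing periods and run your corrected comparison.

Avoid defaulting to five repetitions with sixth-tone standards. It would leave roughly 120 deviants per visit to share between the two kinds of period. With your protocol it gives a pronounced mismatch negativity, yet sometimes misses the larger response in settled periods at about 200 ms. The matched two-repetition selection detects that difference.

This benefit concerns your pooled stability question and is not established for uncovering drug effects. Make the two-repetition minimum, including the run-length matching, your primary analysis of stability.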